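A filter designed around ordinary examples makes its mistakes among the extraordinary ones. If nobody examines what it removes, those mistakes look like absences.

In genome sequencing, for instance, the program Sniffles accepts a large deletion only if read coverage drops far enough. A real deletion can miss that mark, possibly through uneven coverage, so a patient with two damaged gene copies appears to have one. Inspecting the underlying reads exposes the loss.

**Worked case**

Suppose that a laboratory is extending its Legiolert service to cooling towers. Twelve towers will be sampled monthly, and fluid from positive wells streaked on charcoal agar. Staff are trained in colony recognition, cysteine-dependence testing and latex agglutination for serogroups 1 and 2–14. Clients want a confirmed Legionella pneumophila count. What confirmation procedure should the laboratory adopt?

The familiar tests would act as the coverage filter does, dismissing candidates for lacking an expected signature. An atypical strain would be the missing deletion, and an understated tower count the falsely reassuring diagnosis. The well fluid, like the reads, still holds the evidence.

Some L. pneumophila from groundwater fail both tests together: they grow slowly and sparsely without cysteine, continue to do so on subculture, and agglutinate with neither reagent. This is unexplained, and whether tower populations do likewise needs checking by identifying the isolates that fail.

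The procedure should therefore class typical colonies with this pattern as "presumptive L. pneumophila, identification pending". Confirm by mip qPCR on well fluid or by duplicate MALDI-MS, with at least one score above 2.00. If a well does not confirm, test the other positive wells and dilution trays, and declare a false positive only when those also fail.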